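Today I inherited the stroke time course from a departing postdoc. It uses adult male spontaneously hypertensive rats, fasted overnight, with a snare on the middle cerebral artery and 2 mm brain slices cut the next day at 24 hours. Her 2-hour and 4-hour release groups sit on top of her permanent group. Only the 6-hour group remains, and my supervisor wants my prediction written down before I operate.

My first instinct is to write "same again," but that assumes reopening can only help. Her flat curve marks the end of benefit and says nothing about harm that starts later. For this preparation I will predict roughly 1.5 times permanent. The basis is slim and not every lab sees it, so I have to test it myself.

That means fresh permanent animals and shams alongside my 6-hour rats. Otherwise a big infarct would just look like a new surgeon's clumsiness. If we add a drug, its vehicle group must also reopen at 6 hours.

I will watch for reflow and keep anesthesia and feeding uniform. Fasted rats may eat between surgeries, so I need glucose readings before release. Every brain comes out 24 hours after ligation. Volume will be the sum of (contralateral hemisphere area − surviving ipsilateral area) × 2 mm, with the contralateral to ipsilateral ratio logged for swelling.

Larger infarcts with more swelling and intact shams would fit reflow injury, without proving lasting loss. Equal volumes would send me back to verify reopening.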